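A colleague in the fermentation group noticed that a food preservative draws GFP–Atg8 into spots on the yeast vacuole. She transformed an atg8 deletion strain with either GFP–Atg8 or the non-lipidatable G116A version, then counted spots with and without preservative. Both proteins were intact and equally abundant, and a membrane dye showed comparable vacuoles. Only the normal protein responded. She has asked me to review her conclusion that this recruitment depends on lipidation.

The natural first move is to compare treated minus vehicle spots per cell for the two constructs, and to read the mutant's failure as a need for lipidation. Here that reading is sound.

It becomes unsafe when cells also make their own untagged, lipidated Atg8 or LC3. That pool may be recruited in preference to the mutant, leaving it diffuse even though it could reach the membrane alone. In such cells, both reporters need testing in a background that cannot lipidate, such as an ATG5 knockout.

Her strain, however, has ATG8 deleted, and budding yeast has no other member of the family. Each construct went into separate cells. G116A is therefore the only Atg8 in its cells, with no lipidated form to displace it, and it still failed to move. Deleting ATG5 to remove a competitor would add nothing.

She has already checked expression and the presence of the target membrane. She should summarize induction across independent cultures and report that the data support lipidation-dependent recruitment.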